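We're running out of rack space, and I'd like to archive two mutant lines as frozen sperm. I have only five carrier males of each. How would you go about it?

Five males per line is usually enough. Assuming zebrafish, I'd strip them live so they can be reused, and keep both lines until a test thaw succeeds.

1. Confirm each male's genotype, separate them from females and feed well for two to four weeks. Raise a small outcross as insurance if you can spare a tank.
2. Practice the whole procedure, including IVF, on wild types. Follow the ZIRC protocol throughout, using its E400 extender and RMMB cryoprotectant.
3. Anesthetize each male, dry the vent thoroughly because water activates sperm, and collect into ice-cold extender. Pool within a line if yields are low.
4. Add cryoprotectant, aliquot 20 µl per cryovial and freeze promptly in powdered dry ice using the protocol's tube arrangement, which sets the cooling rate. Transfer to liquid nitrogen.
5. Repeat after three to four weeks, aiming for 10 to 20 vials per line, split between two dewars.
6. Thaw one vial per batch, fertilize wild-type eggs and genotype the embryos. Even 20% fertilization of 200 eggs gives about 20 carriers from heterozygous males. A fresh sperm control distinguishes poor eggs from a poor freeze.

If stripping repeatedly fails, dissected testes usually yield more, but secure offspring before sacrificing anyone. If nobody locally freezes routinely, ask ZIRC or EZRC about taking the lines.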